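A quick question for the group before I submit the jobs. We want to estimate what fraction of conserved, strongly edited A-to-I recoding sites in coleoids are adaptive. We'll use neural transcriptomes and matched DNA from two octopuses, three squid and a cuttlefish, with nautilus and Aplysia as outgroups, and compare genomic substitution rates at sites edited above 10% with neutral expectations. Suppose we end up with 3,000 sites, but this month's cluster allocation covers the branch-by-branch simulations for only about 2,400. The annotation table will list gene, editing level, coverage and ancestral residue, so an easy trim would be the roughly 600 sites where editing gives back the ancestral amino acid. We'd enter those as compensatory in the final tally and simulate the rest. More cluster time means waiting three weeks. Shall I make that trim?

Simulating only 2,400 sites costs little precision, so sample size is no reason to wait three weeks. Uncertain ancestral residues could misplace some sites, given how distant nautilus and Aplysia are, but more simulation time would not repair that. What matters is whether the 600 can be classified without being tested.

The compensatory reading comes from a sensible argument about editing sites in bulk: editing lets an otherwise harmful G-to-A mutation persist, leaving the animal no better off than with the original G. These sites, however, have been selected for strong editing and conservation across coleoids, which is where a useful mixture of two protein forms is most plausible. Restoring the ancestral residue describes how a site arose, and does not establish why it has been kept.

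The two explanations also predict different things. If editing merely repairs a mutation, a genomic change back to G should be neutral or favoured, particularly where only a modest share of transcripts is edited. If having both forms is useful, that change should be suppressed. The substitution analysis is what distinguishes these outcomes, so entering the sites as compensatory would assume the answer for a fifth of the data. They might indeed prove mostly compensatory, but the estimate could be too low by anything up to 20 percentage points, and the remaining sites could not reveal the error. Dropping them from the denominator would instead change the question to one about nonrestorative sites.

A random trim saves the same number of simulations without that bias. Its cost in precision can be estimated by treating each site as a simple yes or no. The variance is greatest when half are adaptive, and is then 0.25 divided by 2,400, multiplied by 0.2 because only a fifth of the sites go unsampled. The square root gives a standard error of about 0.46 percentage points relative to running them all. The real estimate comes from pooled substitution counts and will be less precise than that simple picture suggests, but keeping four fifths of the data widens its overall sampling error by only about 12%. That does not justify waiting three weeks.

Neither calculation covers systematic error. A species that has changed to G no longer shows editing, so the species included and the rule for calling a site ancestrally edited can affect how many substitutions are counted. How much that matters here has to be checked in the data.

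The proposed trim should therefore be rejected, with high confidence. Submit this month with a random 80% of each class, about 480 restorative sites and 1,920 others, and estimate the adaptive fraction from that sample. Report it only after seeing whether the rate comparison survives separate changes to the species set and the calling rule.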